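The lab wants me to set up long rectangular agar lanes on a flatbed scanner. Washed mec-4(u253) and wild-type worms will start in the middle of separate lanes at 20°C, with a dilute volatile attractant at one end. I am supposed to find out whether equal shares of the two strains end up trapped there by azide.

Washing makes mec-4(u253) clump for about 15 minutes on standard assay plates, so I should look for the same thing in my lanes. Immediate odor could catch the mutants still huddled, perhaps reducing their final share or perhaps just slowing them down. On round plates, a delayed start is workable, though not proven better.

I will borrow that timing and give both strains 15 minutes without odor or azide. After a preview scan confirms dispersal, I will add attractant and solvent at opposite ends, and azide at both ends 5 minutes later.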